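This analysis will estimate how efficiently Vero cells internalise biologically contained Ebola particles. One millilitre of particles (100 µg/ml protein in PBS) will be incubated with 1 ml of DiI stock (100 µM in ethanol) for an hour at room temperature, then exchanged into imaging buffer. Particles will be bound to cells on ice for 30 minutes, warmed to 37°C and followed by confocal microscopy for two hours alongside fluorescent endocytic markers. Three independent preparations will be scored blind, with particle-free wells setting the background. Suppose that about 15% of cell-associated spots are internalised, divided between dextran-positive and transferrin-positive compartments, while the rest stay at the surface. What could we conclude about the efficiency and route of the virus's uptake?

Mixing equal volumes leaves the particles in about 50% ethanol for an hour, enough to disrupt their lipid envelope and denature proteins. Buffer exchange will not reverse this. The spots will probably be damaged particles, debris and DiI aggregates, whose uptake need not resemble viral entry. All three preparations share the damage, and neither blind scoring nor particle-free wells corrects it. Labelling should be repeated with concentrated dye, keeping ethanol around 1% or less, and particle integrity checked against an unlabelled sample. As planned, neither the 15% nor the split between compartments tells us the efficiency or route of intact virus uptake.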